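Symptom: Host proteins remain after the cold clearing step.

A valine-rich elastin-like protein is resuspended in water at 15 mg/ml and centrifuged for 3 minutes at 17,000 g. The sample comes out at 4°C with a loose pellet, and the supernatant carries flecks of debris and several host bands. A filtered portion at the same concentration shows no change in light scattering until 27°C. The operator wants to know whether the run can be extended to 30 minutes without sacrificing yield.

Action: Extend the spin. The loose pellet and floating debris point to incomplete clarification.

Long cold spins cost product when an elastin-like protein is already starting to aggregate at the spin temperature. In that case, progressively more is pelleted as the run continues, and the time should be kept to a few minutes. This sample leaves the rotor 23 degrees below the first sign of aggregation at its working concentration. The product is dissolved, and extra time at this force will remove very little of it.

Centrifuge for 30 minutes at 17,000 g and 4°C. Draw off the supernatant promptly without disturbing the pellet, then warm it past its transition and collect the product by the standard warm spin. There is no need for urea or a series of timed spins.

Run the routine gel on the redissolved product. Host proteins that are soluble in the cold will not be removed by longer clearing, but most should stay in the warm supernatant. If bands persist, repeat the cold and warm steps.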